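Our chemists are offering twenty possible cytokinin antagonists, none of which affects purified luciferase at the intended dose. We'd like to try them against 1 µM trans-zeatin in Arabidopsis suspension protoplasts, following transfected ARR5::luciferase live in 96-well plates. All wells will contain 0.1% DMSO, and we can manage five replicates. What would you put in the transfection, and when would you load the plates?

Direct inhibition of the light-making enzyme is the classic trap in chemical screens, but your compounds don't have that property. Think instead about the fact that your cells start making the readout before you add anything. A blocker acting on new production cannot undo what is already there, so the more that has been banked, the less difference it can make.

Plates loaded the day after transfection have high basal light and only a remnant of the zeatin response, probably because of that banked enzyme. An excellent antagonist would remove only the remnant, and could be thrown out with the duds. There is a second limit as well: these cells seem short of B-type response regulators, so the ARR5 reporter gives a small rise even when the timing is right.

Load the plates about six hours after transfection, and co-express ARR2. I'd use 1 µg of its plasmid and 3 µg reporter for every 200,000 protoplasts. Add 200 µM luciferin and the compounds, read at five-minute intervals for an hour, then add zeatin or mock and carry on for ten hours. Give each compound its own mock, and score how much it reduces the area between the two curves relative to DMSO alone. Before using up the compounds, try 0.5–2 µg ARR2 and starts between six and eight hours, and keep the combination that separates zeatin from mock most reproducibly.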